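On a quick reading, less pain after removing CX3CR1-marked cells from mice measures what microglia contribute. That overlooks the macrophages in sensory ganglia, which carry the marker, are removed too, and also promote pain. Waiting until the third day lets their numbers recover first.

My other reading concerned QUMA-1, a dye selective for four-stranded RNA in human cells. In malaria parasites it also lights up DNA, so total brightness exaggerates the RNA. Both times, the intended target gets credit for everything marked.

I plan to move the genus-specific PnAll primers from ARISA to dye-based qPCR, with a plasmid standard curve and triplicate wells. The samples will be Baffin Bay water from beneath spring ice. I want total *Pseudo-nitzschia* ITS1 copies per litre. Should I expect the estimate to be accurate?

Again a lone identifier defines the total, in surroundings with extra candidates to recognise. Other diatoms would be my ganglion macrophages, and qPCR, like whole-cell brightness, pools everything. I suspect an overestimate, perhaps even positives without any *Pseudo-nitzschia*, though I can't predict the size.

In Arctic ARISA, these primers amplify *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may be other polar genera. The match to that species is perfect, so hotter annealing is no dependable escape. I'll size each sample's products against sequenced standards, classify every peak, and sequence the unknowns. Only where essentially all the product is confirmed target will I report *Pseudo-nitzschia* copies. Elsewhere, the figure stays an upper bound.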